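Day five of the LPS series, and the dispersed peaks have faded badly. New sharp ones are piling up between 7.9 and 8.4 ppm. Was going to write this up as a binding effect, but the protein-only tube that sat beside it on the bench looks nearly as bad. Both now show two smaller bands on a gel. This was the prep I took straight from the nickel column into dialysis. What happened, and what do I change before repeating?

Your protein has been proteolysed, most likely by host proteases carried through the nickel step. The sharp peaks are unstructured fragments, and the degraded control means the fading cannot be reported as binding.

1. Make a fresh prep, keeping it cold and adding protease inhibitors at lysis.
2. Follow nickel promptly with size exclusion, adding ion exchange if needed.
3. Include inhibitor cocktail, 0.02% azide and, unless the protein needs metals, 1 mM EDTA. Keep EDTA constant because it alters LPS aggregation.
4. Test an aliquot by gel over five days at the NMR temperature.
5. Titrate within a day, with a matched control.

If clipping persists, get intact masses of the fragments to locate the cut, then trim or mutate that site.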